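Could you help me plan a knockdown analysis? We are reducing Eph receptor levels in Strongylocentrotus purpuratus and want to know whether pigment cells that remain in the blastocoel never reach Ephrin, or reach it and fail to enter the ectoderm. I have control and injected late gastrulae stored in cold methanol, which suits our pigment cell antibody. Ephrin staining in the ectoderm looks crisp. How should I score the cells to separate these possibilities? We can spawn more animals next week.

Images like yours arise when the fixative keeps ectodermal cell bodies but loses their cytonemes, fine basal projections that extend up to 15 µm into the blastocoel. Most Ephrin signal belongs to those projections. The remainder still outlines the correct tissue, so a pigment cell that was touching ligand in life can appear stranded short of it. Switching to seawater formaldehyde or an ordinary buffered version would leave the same false gap.

Use next week's embryos, and preserve them in the cytoskeleton-stabilizing fixative PEM.

1. On the day, make 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.
2. Gather the live gastrulae and draw off nearly all the seawater, whose calcium would use up the EGTA.
3. Add 20 or more volumes of fixative, and let the embryos settle for 20 minutes at room temperature. Treat controls and knockdowns identically.
4. Rinse gently with PBS, block, and label Ephrin, pigment cells and actin.
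5. Take confocal stacks with the ectoderm in profile, covering at least 15 µm of blastocoel and the cells you will score. Find the basal surface by DIC.
6. Verify that Ephrin-positive threads contain actin and that ventral cytonemes, which lack Ephrin, are negative.
7. Score each pigment cell by its distance to the nearest Ephrin signal, counting the threads.

Rehearse on uninjected embryos first. PEM and the timing have worked in sea urchins, but the amounts and temperature are borrowed from general practice. Use phalloidin to compare PEM, with and without 0.2% Triton X-100, against seawater formaldehyde, and keep the version giving long projections and an intact blastocoel. Make sure your pigment cell antibody works in it too. Live embryos expressing membrane GFP can confirm that the projections precede fixation.

Your methanol stock can still show which tissue expresses Ephrin, but leave it out of the contact scoring.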